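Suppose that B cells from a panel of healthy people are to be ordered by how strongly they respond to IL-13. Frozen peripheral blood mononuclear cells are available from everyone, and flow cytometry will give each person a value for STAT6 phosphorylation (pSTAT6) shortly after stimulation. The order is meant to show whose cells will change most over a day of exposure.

The usual approach is to sort donors by pSTAT6, but a strong early signal does not guarantee a later response. An occasional donor's cells phosphorylate STAT6 well and then fail to induce CD23, although the evidence in primary cells is thin. A naturally occurring truncated form of IL-13Rα1 separates these events in engineered cell lines. Whether it accounts for such donors is unsettled.

Both responses should therefore be measured. Purify B cells from the thawed samples by negative selection, and culture them with and without 20 ng/mL IL-13. Assay an aliquot for pSTAT6 at 30 minutes. After one day, stain for viability, CD19 and CD23, and calculate for live B cells:

CD23 induction = % CD23-positive with IL-13 − % CD23-positive in the time-matched untreated culture.

Fresh cells cannot supply the baseline, since their CD23 is variable and declines quickly without stimulation.

Plot induction against pSTAT6, and retest donors whose values conflict. Where the two agree, pSTAT6 is a fair proxy. Where they repeatedly disagree in viable cells, order the panel by CD23 induction, because the question concerns the later response.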